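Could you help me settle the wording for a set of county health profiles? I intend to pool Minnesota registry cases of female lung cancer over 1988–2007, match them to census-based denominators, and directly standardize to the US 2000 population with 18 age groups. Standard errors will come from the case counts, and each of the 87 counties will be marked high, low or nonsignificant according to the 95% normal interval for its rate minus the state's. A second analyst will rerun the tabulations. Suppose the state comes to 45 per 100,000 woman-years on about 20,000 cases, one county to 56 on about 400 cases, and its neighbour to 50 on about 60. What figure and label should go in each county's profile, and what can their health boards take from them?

Let's start with the uncertainty. We can approximate each standard error as the rate divided by the square root of the case count, giving 0.3 for the state, 2.8 for the first county and 6.5 for its neighbour. The age-weighted values will differ a little. The first county is then 11 above the state, with a rough 95% interval of 5.5 to 16.5, and the neighbour is 5 above, with an interval of −8 to 18.

Would intervals designed for rate ratios change our labels? The normal approximation struggles with very few cases, and each county also contributes to the state rate. But 60 and 400 cases are ample here, and the larger county supplies only 2% of the total. On the ratio scale we get roughly 1.24 (1.13 to 1.37) and 1.11 (0.86 to 1.43), with the same conclusions. Our standard error would have to double to unflag the first county, or shrink by about 60% to flag the second. Changing methods should move only borderline counties.

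We should also consider chance, since 87 comparisons would yield about four flags even if all underlying rates were equal. However, the first county sits about 3.9 standard errors above the state, enough to survive even a Bonferroni threshold of about 3.4.

So we can write "56 per 100,000 woman-years (95% interval about 51–61), high compared with the state's 45" for the first county. Its neighbour gets "50 (about 37–63), not significantly different from the state". Both should be described as 1988–2007 rates, age-adjusted to the US 2000 population. The first board can conclude that incidence was about a quarter higher than statewide, though these figures don't identify the cause. The second should understand that its estimate allows either a lower rate or a substantial excess. We also haven't shown that the two counties differ from each other.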